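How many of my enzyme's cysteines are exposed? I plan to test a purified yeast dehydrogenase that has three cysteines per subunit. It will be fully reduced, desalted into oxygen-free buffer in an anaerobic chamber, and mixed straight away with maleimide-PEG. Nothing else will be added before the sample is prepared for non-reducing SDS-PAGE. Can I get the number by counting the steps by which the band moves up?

Yes, counting steps is appropriate here. Each cysteine that reacts gains one PEG chain, which slows the subunit on the gel.

The occasion for more care is an experiment with polysulfide. After that treatment, a single-cysteine protein can migrate as a dimer without label, yet appear after maleimide-PEG as a PEGylated monomer whose tag comes off with DTT. The shifted band then leaves the protein's earlier form in question. Your enzyme goes into the reaction fully reduced and meets neither a sulfur donor nor an oxidant, so it has no bridge to lose and no persulfide to trap.

Use an excess of maleimide-PEG, and load some starting protein to mark the unshifted position. Take a few early time points to reveal the intermediate rungs, since PEG migrates anomalously and apparent molecular weight is a poor way to count chains. Quench leftover maleimide with a small thiol before adding SDS, which would expose buried residues. Then report the rung at which labeling levels off as the number of cysteines accessible to the reagent.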